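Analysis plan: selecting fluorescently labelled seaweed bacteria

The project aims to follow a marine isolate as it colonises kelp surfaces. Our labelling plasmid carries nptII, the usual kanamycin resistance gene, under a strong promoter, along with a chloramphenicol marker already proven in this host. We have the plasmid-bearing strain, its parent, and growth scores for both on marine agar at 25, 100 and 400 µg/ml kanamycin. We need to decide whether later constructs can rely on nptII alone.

The unit of assessment will be the combination of gene, drug and medium. If the kanamycin scores already separate the strains cleanly, we will go straight to validation. Otherwise, we will record only that kanamycin failed on marine agar at those doses. The enzyme also inactivates neomycin and G418, and failure with one substrate does not establish failure with the others.

All three drugs will then be titrated independently, on agar and in broth, because working doses do not carry over. Parent and marked strain will share each plate. Once we have bracketed the dose that stops the parent, we will fill in around it with increments of about a quarter. This matters especially where both strains disappear at the same step, since an entire selective range could fit between 100 and 400 µg/ml.

For each combination, we will report the span from complete inhibition of the parent to the last dose supporting the marked strain. Validation requires newly transformed colonies that contain the plasmid and an empty no-DNA plate. No alternative drug is guaranteed to work, but nptII will be rejected only after these comparisons.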